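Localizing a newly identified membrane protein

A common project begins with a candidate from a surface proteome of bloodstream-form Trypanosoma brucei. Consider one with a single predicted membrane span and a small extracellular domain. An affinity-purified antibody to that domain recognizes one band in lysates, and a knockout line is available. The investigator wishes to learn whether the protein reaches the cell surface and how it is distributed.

Chill and wash the living cells before adding formaldehyde, and fix them at 0°C. Fixation at growth temperature looks more faithful, but it can eliminate staining of proteins lying under the variant surface glycoprotein (VSG). The warm coat is thought to cross-link into a continuous cover, whereas the cold coat retains openings for antibodies. Triton X-100 cannot remove this cover, and even room-temperature fixation may reduce the signal.

1. Cool the centrifuge to 4°C. Stand 6% paraformaldehyde on ice, together with PBS (pH 7.5) containing 10 mM glucose and 40 mM sucrose. Cells deprived of glucose may release their VSG.
2. Mix the culture promptly with five volumes of the cold buffer.
3. Centrifuge, discard the medium, and wash once in cold buffer to clear serum.
4. Gently take up the pellet in ice-cold buffer. Add the same volume of fixative, for a final 3%, and keep at 0°C for 10 minutes.
5. Give two cold washes and allow the cells to settle on poly-lysine slides.
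6. Block for one hour with 5% BSA and 0.1 M methylamine, then apply primary and secondary antibodies, washing after each. Room temperature is acceptable at this stage.

Prepare a parallel sample fixed at 37°C, stain both with and without 0.1% Triton, and keep the microscope settings constant.

| Conditions giving signal | Likely epitope position | Control |
|---|---|---|
| All four | Exposed on the surface | VSG |
| Either temperature, with Triton only | Inside the cell | Tubulin |
| Cold only, with or without Triton | Outside, beneath the coat | ISG-70 |

Of these controls, only ISG-70 reveals masking. Use the knockout to establish specificity, a fluorescent fusion to check for movement during cooling, and non-penetrating labelling to confirm surface exposure. The temperature dependence is known qualitatively for just GPI-PLC and ISG-70, and its mechanism is unproven, so each new target needs its own comparison.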